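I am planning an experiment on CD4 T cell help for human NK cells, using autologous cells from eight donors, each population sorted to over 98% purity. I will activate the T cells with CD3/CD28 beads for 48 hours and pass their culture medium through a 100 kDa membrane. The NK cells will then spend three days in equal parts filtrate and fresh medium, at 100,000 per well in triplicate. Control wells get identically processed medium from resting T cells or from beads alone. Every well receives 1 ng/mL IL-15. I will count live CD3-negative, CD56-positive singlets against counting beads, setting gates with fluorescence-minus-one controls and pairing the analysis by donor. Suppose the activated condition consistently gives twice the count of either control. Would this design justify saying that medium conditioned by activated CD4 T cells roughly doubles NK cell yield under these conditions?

Anything carried over from the T cell cultures could affect your count, so it matters what crosses the membrane. Cells and beads will not, and intact antibody shed from the beads should be largely retained. Your beads-only medium covers smaller substances that might leach out. The few T cells contaminating the NK preparation would therefore receive little direct stimulation, and your CD3 gate excludes them from the count.

Could the count rise without there being more NK cells? Activation can brighten CD56 and make cells clump. However, you are starting with sorted NK cells and setting the positive boundary with fluorescence-minus-one controls, so a shift in brightness is unlikely to recruit enough cells to double the total. Clumping would tend to lower the singlet count in stimulated wells. Counting beads give you absolute numbers, and pairing across eight donors keeps differences between people from masquerading as a treatment effect.

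Activated T cells also consume more nutrients and produce more lactate than resting cells. Half the final medium is fresh, which limits that difference, and depletion would be expected to work against your result. Every well receives the same IL-15, so it cannot explain the difference by itself, although it may cooperate with something in the filtrate.

Cytokines such as IL-2 pass readily through a 100 kDa membrane, and IL-2 could well account for the entire effect. At this low IL-15 dose, the extra cells could also reflect better survival as much as more division. Those possibilities would matter if you claimed a new factor or increased proliferation. Your sentence claims neither. Secreted IL-2 is part of conditioned medium, and yield includes both survival and division, so blocking antibodies or division dyes would address a further question.

Yes, a consistent twofold difference against both controls would justify your statement, and I would be confident in it for the filtered medium and IL-15 background you describe. Go ahead with the design as it stands, and report the ratio with its confidence interval across the eight donors.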